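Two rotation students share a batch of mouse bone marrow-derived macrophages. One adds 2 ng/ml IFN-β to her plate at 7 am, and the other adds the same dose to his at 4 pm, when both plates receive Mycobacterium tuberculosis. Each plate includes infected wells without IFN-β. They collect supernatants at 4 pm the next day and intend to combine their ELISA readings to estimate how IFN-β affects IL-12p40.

The direction of IFN-β's effect on IL-12p40 depends on how long before infection the macrophages encounter it.

**1. What should each student expect?**

His simultaneous addition should lower p40 and TNF-α. Her nine hour lead falls within the 8–12 hour window in which p40 rises and TNF-α rises more modestly. Both should see increased IL-10, so reasoning from IL-10 alone would mispredict her plate.

**2. How should they analyze the readings?**

They should keep the plates separate and divide each treated concentration by that plate's infection-only value. Ratios below one indicate suppression, and ratios above one indicate enhancement. Pooling could average two real, opposite effects into apparently nothing.

**3. What would establish a reversal?**

The effect has little replication behind it, so they should test leads of 12, 8, 4, 2 and 0 hours in independent experiments. Each needs uniform washing, a shared infection and harvest, and measurements of IL-10, TNF-α and IL-1β alongside p40. Suppression at zero hours and enhancement at long leads must appear within the same experiment.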